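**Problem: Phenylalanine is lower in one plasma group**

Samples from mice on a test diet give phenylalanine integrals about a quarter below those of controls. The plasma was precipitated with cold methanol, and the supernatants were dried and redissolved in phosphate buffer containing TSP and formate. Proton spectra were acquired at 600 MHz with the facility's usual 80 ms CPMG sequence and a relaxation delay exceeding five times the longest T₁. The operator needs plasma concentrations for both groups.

**Action:** Start from how the samples were prepared, because that decides whether the areas can be used directly. In unextracted plasma, metabolites exchanging rapidly with protein lose CPMG signal and broaden, and their concentrations need a linewidth-based correction. These samples were precipitated with methanol, so the protein was gone before they reached the magnet. Ordinary quantitation applies, and TSP is a suitable reference because there is no albumin to bind it.

1. Process all spectra with the same apodization, correct the phase and baseline, and set TSP to 0 ppm.

2. Integrate the phenylalanine aromatic signals between about 7.3 and 7.45 ppm, which together represent five protons. If other signals intrude, deconvolve the region and inspect the fit.

3. Integrate the TSP singlet, which represents nine protons.

4. Calculate the concentration in the tube as TSP concentration × (phenylalanine area ÷ TSP area) × (9 ÷ 5).

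5. Multiply by the reconstituted volume divided by the starting plasma volume. If only part of the supernatant was dried, also divide by that fraction. For example, 20 µM in 600 µL, prepared from the whole extract of 200 µL of plasma, corresponds to 60 µM in the animal.

6. Review the routine quality controls. The blank should be clear in the aromatic region, replicate extracts should agree, and a sample spiked before extraction should meet the laboratory's recovery limits. A known standard run with the same sequence will reveal any small bias from ordinary relaxation during the echo train.

7. Compare the groups with the planned statistical test, and report the concentrations together with the extraction procedure.

Apply no binding factor. If the quality controls pass and the difference exceeds what variation between animals would explain, read it as lower plasma phenylalanine on the test diet.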